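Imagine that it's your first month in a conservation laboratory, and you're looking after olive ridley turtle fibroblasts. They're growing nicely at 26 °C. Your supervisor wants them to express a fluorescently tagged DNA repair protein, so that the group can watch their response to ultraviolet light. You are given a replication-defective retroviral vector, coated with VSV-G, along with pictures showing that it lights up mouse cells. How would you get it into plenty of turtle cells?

Most of us would add the vector and slide the plate back into the 26 °C incubator, and we'd get few labelled cells. We've picked a temperature for the turtle and forgotten that the vector's machinery comes from a virus of mammals. Its enzymes probably struggle in the cold, though that mechanism hasn't been tested here.

So choose two temperatures. Grow at 26, and infect at 37. At biosafety level 2, take cells that are about 40% confluent and give each well of your six-well plate two millilitres, half filtered supernatant and half medium, with four to eight micrograms of polybrene per millilitre. Put them in the humidified 37 °C incubator, with 5% CO₂, at five in the afternoon. At nine the next morning, change the medium and move them home. Look on day three, and again around day six.

Won't the heat kill them? Sea turtle fibroblasts can manage twelve to twenty hours. We know little about differences between species, though, so try spare wells at 26, 30 and 37 first, and see which gives you the most glowing cells that go on dividing.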